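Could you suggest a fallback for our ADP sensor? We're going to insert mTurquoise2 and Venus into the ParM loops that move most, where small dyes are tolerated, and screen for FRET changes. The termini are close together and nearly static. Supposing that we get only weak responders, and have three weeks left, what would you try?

You're loading a molecule's working parts with large attachments, and these can change its interactions. RNA-binding probes suffer similarly: a built-in capture tag can obscure their true target, probably by grabbing other RNA.

Your attachments would more probably obstruct folding or closure, so weak responses wouldn't mean that ParM is hopeless. Loops that take dyes may still reject proteins.

Move both fluorophores to the termini of intact ParM. Even with little displacement, these can give more hits, probably because reorientation changes FRET too. The evidence is limited, but justifies your three weeks. Include circular permutants, crossing five donor forms with five acceptor forms. Take spectra at low and high ADP, and pursue clones whose two peaks consistently change in opposite directions.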